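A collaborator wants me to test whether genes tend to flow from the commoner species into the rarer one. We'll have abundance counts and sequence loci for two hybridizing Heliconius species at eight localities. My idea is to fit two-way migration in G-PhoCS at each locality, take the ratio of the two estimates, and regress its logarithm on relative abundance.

My response variable is the weak point. In Heliconius pairs exchanging more than about one migrant per generation, G-PhoCS returns different amounts and directions on repeat runs. With one run per locality, I could be regressing run-to-run noise on abundance.

Eight localities at three seeds each means 24 runs. In every one, I'll calculate both values of Nm(donor to recipient) = M × θ(recipient) / 4, with M and θ the mutation-scaled migration rate and population size. Only after comparing seeds will I form ratios.

A locality qualifies if its estimates agree below roughly 1. Higher ones must agree and also pass tailored simulations, recovering one-way migration and leaving symmetric migration symmetric. Taking the maximum across runs won't rescue a ratio, since that summary establishes nothing about direction.

The other localities will stay in the results table as high gene flow, with exact amount and direction undetermined. I'll restrict the regression and its conclusions to those that qualify. If too few do, I'll tell my collaborator that these estimates leave the abundance hypothesis open.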